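Cells respond to being prepared, and the response is easily taken for their nature.

When Agrobacterium carries a reporter gene into cotton seedlings, it also switches on wound-responsive genes. Strains giving more signal provoke more wounding response, although why strains differ is unknown. A promoter's apparent normal activity may therefore partly reflect the delivery.

Likewise, BeHAPe cells, a human line used for electrical recording, develop membrane blisters after pipetting or resuspension in fresh medium, probably owing to a stray mutation. Electrodes then seal poorly. In both cases, preparation changes what is examined.

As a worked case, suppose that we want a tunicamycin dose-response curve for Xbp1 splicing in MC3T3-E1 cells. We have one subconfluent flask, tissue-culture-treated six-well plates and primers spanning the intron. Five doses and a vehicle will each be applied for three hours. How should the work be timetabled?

The cells must be moved before measurement, and such disturbances tend to raise stress readouts. Replating corresponds to inoculation or pipetting, and splicing to the wound genes or blisters. A same-day curve would start too high and could conceal the lowest doses' effects.

The timing has to be known rather than deduced. Passaging alone causes substantial splicing in this line, peaking around 6 hours and reaching baseline by 24. It tracks spreading, so gentler detachment with EDTA does not prevent it. Seed at least 24 hours before dosing, sparsely enough to allow for daily doubling, and harvest all six wells together.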